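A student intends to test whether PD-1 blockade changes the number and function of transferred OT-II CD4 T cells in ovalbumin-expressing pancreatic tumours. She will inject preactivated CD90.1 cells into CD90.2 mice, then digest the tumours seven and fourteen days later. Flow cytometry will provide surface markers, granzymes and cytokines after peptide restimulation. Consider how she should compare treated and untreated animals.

**1. Which gate should define the transferred cells, and why?**

She should use live CD90.1-positive cells, without requiring CD4. Among SMARTA donors in cyclophosphamide-treated mice with melanoma lung metastases, a large fraction lack CD4 after a week. Fewer of these co-produce cytokines then, and more express granzymes about a week later. Requiring CD4 thus loses donors, raises the apparent polyfunctional percentage and lowers apparent cytotoxic potential.

**2. How can she find out whether her model is affected?**

The pattern isn't established for OT-II cells or pancreatic tumours, so she must look. She records purity and CD4 before injection, avoids CD4 enrichment at harvest, and sets the CD90.1 gate on mice given no cells. She then plots CD4 on unstimulated donors from each arm and day. Comparing digested with undigested splenocytes reveals any enzymatic stripping of CD4.

**3. Which numbers should enter the treatment comparison?**

If CD4-negative donors are negligible in both arms, CD4 gating changes little on that day. Otherwise, she should compare counts and function for total donors and for each subset separately.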